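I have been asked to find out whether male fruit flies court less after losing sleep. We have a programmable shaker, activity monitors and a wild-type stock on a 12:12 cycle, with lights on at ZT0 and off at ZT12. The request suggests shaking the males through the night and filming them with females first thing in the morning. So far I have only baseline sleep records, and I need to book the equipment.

The booking hours matter most. Males shaken from ZT12 to ZT0 usually court about normally, so I could wrongly decide that sleep is irrelevant. Moving those twelve hours to ZT16-ZT4 lowers courtship, and sixteen hours impairs it severely. I'll book ZT12-ZT4 at 15 seconds per minute, then start ten-minute assays half an hour later, with about 24 males per group and undisturbed controls alongside.

Could the jostling alone cause a deficit? Total shaking is window length times the fraction spent shaking, so mine is 16 × 15/60 = 4 hours. Another group will get those four hours within ZT20-ZT4, at 30 seconds per minute. Both finish together and have equal recovery time. If the shorter group courts much more, prolonged sleep loss is implicated.

I also need parallel males for sleep loss and rebound, compared with the same hours at baseline, and I'll confirm that deprived males still walk. The evidence for these timings is narrow, so I'll pilot them in our stock and state the schedule with any conclusion.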